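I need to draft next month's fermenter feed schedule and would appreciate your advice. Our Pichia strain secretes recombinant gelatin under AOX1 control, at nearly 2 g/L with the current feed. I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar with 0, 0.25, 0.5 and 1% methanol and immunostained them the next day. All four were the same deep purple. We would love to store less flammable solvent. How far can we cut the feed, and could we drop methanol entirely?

Keep the current feed in the schedule until you have measured yields in liquid. A strain this productive can stain fully without added methanol, so your four patches could conceal very different outputs. Probably AOX1 is partly derepressed after glycerol, and overnight capture gives the enzyme stain more protein than it can distinguish. That explanation is untested and the evidence is slight, but equal darkness cannot justify a feed cut.

1. Make the deciding measurement first. Set up replicate cultures at matched density with no methanol, your usual induction and several reduced doses. Harvest them together and check their densities again.
2. Western blot serial dilutions of the supernatants, using only bands that fade with dilution. Calculate relative yield as band signal times dilution factor, divided by the same quantity for your usual induction. Correct for any density difference.
3. Take the lowest dose that meets your yield target into a small fermenter run. Change the schedule and solvent order only after that confirmation.

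If you also want a usable plate assay, repeat it with an empty-vector negative control and a weak secretor beside your strong strain. Cover 0–1% methanol, with close spacing from 0.01 to 0.3%, and house the methanol-free plates elsewhere to check whether vapor contributed. Rinse off the cells, since their phosphatases convert NBT/BCIP. Develop all membranes for a given antigen equally, timing different antigens separately and watching the first 30 seconds.

Expect your strain to stay dark and the weak one to appear at around 0.05–0.2%. Color on the empty vector as well would point to endogenous phosphatase or nonspecific antibody binding. Lower doses will not separate your patches if zero already saturates, although a shorter incubation or a repressing glucose plate is worth piloting. Choose any plate dose from your own strain's response, and do not convert it into a fermenter feed rate.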